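Read "purified T cells" on a tube and you might assume that the natural killer cells are gone. But common kits remove them by surface markers that immature ones lack. That subtype slips through, and can divide in cultures whose growth you credit to T cells.

Gene deletion has gaps too. With CD4-Cre, rare CD8 T cells keep the gene and switch off the deleting enzyme. If the mutants dwindle with age, these escapers multiply and conceal the loss. Both procedures work visibly well while missing a group that matters.

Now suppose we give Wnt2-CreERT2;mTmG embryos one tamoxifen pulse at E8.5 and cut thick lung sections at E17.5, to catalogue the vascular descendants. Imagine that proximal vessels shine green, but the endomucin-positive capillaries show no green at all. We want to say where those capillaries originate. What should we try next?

We would be trusting one brief treatment to have reached every kind of progenitor. Whatever a treatment misses carries on as usual, and its contribution gets credited elsewhere. Here the escapers are progenitors that never recombine the reporter. They needn't outgrow anything: simply by building unmarked capillaries, they tempt us to invent a separate origin.

So change the reporter. Two reporters at Rosa26 can differ more than tenfold in recombination after one pulse, for reasons unknown. With this driver, the dimmer R26R-EYFP marks far more cells than mTmG, and reveals capillary descendants. Cross driver heterozygotes to EYFP/mTmG mice, and compare labelled fractions by flow cytometry within several litters. Then stain EYFP-only sections with anti-GFP and search for labelled endomucin-positive, VWF-negative cells, alongside tamoxifen-free controls. Until then, write "not detected", and leave the lineage open.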